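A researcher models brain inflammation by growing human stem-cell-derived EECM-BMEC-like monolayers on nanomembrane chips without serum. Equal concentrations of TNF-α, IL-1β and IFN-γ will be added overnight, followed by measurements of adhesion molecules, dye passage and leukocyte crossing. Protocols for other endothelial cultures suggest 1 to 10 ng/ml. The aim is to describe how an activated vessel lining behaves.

Would the suggested dose serve this aim?

It probably would not, because these monolayers can lose cells at only 50 to 100 pg/ml per cytokine.

How should the dose be chosen?

Test 0, 1, 10, 25, 50 and 100 pg/ml each. Expect activation around 10 and widespread barrier failure around 25, but verify both, since they reflect one cell line.

What must be established before interpreting the measurements?

Confirm coverage across the whole living membrane by phase contrast, and later count nuclei. Otherwise, passage through holes can be mistaken for activation.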